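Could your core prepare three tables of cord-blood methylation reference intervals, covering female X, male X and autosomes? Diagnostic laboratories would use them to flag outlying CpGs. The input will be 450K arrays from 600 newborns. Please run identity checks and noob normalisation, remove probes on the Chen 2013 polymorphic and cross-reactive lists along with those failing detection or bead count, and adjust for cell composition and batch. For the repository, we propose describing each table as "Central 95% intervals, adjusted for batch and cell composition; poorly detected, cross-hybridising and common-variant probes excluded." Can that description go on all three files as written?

The description promises that common-variant probes were excluded, whereas the procedure only guarantees removal of probes on a particular list. Those amount to the same thing where the variant data behind the list covered the chromosome concerned. The usual 450K workflow discards the sex chromosomes, so routine success with these lists supports the autosomal table but says little about X. Variants on X are often called and distributed separately, and I cannot be sure that the polymorphic list includes them.

Such a gap would be easy to miss. The filter would run without error, and the other filters would still remove some X probes. It would also matter diagnostically. A boy carrying a variant that destroys a methylated CpG has no second allele to moderate the signal, so he could be flagged as an epigenetic outlier. If carriers made up more than about 2.5% of the reference boys, they could instead stretch the interval and conceal real abnormalities. Heterozygous girls would show smaller shifts.

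The other claims are less exposed. Cross-reactivity is identified by aligning probe sequences against the genome, which does not depend on population variant calls. Detection and bead-count filters use your own arrays, and cell proportions estimated from autosomal markers describe the same blood sample whichever chromosome is being adjusted. Separating the sexes already deals with the main effect of X inactivation, and roughly 300 newborns per sex is reasonable for central 95% intervals.

Use the description for the autosomal file, but hold it on both X files until the polymorphic list has been tallied by chromosome against the array manifest, which takes minutes. If X probes are listed at a broadly comparable rate to autosomal ones, the wording can go on all three. If they are absent or nearly so, we would mask X probes using population variant data covering X, with matching criteria, before releasing those two tables under that description.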